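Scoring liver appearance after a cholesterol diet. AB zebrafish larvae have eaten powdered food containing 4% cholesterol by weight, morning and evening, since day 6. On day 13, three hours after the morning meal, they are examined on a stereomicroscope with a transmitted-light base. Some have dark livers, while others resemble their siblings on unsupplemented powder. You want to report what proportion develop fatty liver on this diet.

A count made now would probably be too low, missing up to about a third of responders. Their livers darken more consistently after two days without food. A single day adds little, and even doubling the cholesterol leaves some fed larvae clear.

**Remedy:** Move both groups into clean water with no food, and score them 48 hours later, on day 15. Anesthetize and photograph them without changing the lamp, exposure or white balance. Call each liver dark or clear, and calculate mean liver gray value divided by mean adjacent muscle gray value. This ratio falls as lipid droplets scatter more light.

**Checks:** Equally fasted controls should remain clear. If they darken, suspect steatosis from starvation. Stain a subset with Oil Red O to confirm fat. Support for the interval is limited and strains vary, so photograph some larvae in separate wells at 0, 24 and 48 hours, and adopt the time that best separates the diets. Longer fasts have no established benefit.

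**Reporting:** Call the outcome fasting-associated steatosis and give the fast's duration.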